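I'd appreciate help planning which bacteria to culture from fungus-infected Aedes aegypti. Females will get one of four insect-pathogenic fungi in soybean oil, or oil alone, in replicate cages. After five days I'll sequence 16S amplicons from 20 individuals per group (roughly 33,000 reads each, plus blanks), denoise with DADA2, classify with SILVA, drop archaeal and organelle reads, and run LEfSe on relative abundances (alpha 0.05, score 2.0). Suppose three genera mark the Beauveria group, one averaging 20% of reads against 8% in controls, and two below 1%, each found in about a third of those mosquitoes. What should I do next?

The first thing I'd weigh is whether these markers depend on LEfSe, which tests ranks of proportions and doesn't correct for multiple comparisons by default. That matters for the two rare genera. Each rests on about seven mosquitoes, and a score of 2.0 is a low bar, so either could disappear under another method or trace back to one cage or a reagent. The abundant genus is different. A shift from 8% to 20% is roughly 2,600 versus 6,600 reads per mosquito, and passing a rank test means one or two extreme individuals are unlikely to explain it. I'd expect it to remain your leading candidate under other methods.

A larger share doesn't necessarily mean more cells, though. If the other bacteria fell by about two thirds, an unchanged population would rise from 8% to 20%. That is possible in sick mosquitoes that feed less. It would change your interpretation, but the genus would still be a major resident worth isolating.

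So go ahead and culture the abundant genus first. Check its distribution across cages and blanks, and use its main sequence variants to choose media. Plate dilutions of surface-sterilized, homogenized day-five females from both the Beauveria and oil-only groups. Tryptic soy agar and R2A at about 28 °C suit most common mosquito associates, although Asaia does better on an acidic, sugar-rich medium. Add cycloheximide to limit fungal growth, and pick colonies early. Reserve live mosquitoes or glycerol stocks of homogenate for this, since DNA extraction will consume your samples. Match isolates to the variants by 16S sequencing, and use colony counts or targeted qPCR to see whether the load really rose. Keep the two rare genera if they turn up, but only pursue them if they recur across cages, are absent from blanks and hold up under ANCOM-BC or ALDEx2.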